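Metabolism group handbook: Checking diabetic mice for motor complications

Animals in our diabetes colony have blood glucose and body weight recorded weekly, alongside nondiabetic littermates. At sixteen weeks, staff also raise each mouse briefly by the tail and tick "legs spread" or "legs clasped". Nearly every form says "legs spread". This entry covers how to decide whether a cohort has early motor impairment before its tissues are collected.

Measure hindlimb angles across six minutes of sustained tail suspension before classing a cohort as negative. Mild neuropathy can take several minutes to narrow the legs, so a quick lift may miss it.

1. Get approval covering the duration and the animals' weight and condition, because suspension is stressful. Exempt immediate claspers, which are already identified.
2. Film from the belly side on a fixed support, interrupting only to end the test for distress. Rests could conceal gradual closure.
3. Define landmarks and frames first, and mask group labels, so that expectations cannot steer measurement.
4. Average each mouse's angle between the hindlimbs at 1–2 and 4–5 minutes, and note the change. Compare groups mainly on the later average, where mild deficits are likelier to show.
5. Draw minute-by-minute curves, because these intervals are unproven in diabetes. Controls should largely remain spread; otherwise, review the apparatus and strain.
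6. Run rotarod and nerve conduction tests before collecting tissue, since posture alone neither proves nor excludes neuropathy. Write the suspension length on every form.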